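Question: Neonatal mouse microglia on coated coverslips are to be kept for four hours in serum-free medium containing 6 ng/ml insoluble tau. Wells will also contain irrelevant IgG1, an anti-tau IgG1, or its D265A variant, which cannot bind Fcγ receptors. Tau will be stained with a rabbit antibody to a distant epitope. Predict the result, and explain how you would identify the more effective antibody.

Model answer: A continuing process is being judged from a single final level. Such a level records gains minus losses, so fast turnover can conceal substantial input. In yeast, for instance, a chemical mark on new histones can stay flat while they are deposited at repaired DNA, probably because enzymes promptly strip it off.

Here uptake is the gain and lysosomal digestion is the loss. Receptor engagement can affect both, so equating brightness with effectiveness could favour the wrong antibody.

Which effect dominates is an empirical matter. In this system, expect the intact IgG1 to give roughly half the control signal and D265A roughly double, probably because its complexes get in but are poorly broken down.

I would score net lowering, 1 − candidate/isotype, using tau spot area per viable cell over 0.01–10 µg/ml in three preparations. A rebound with D265A would argue against masking. To make any claim about uptake itself, I would also measure tau disappearing from the medium.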